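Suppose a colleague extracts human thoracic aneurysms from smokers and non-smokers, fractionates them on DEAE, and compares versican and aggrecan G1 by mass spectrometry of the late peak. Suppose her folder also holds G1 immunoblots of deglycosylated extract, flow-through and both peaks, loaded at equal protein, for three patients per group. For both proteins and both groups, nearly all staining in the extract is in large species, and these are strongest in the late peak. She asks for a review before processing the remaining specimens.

A late anion-exchange peak contains mainly what glycosaminoglycan chains hold on the column, so fragments without those chains are under-recovered unless they bind some other way. This matters when much of the G1 has been cut free. In aneurysmal human aorta, the late peak can then give less G1 signal than the extract, because the gradient separates out versican's cleaved G1 and probably aggrecan's too. The warning sign is a set of small G1 bands that are prominent in the extract and depleted from the late peak.

Her blots show that this is not happening here. The extract's G1 is almost entirely in large species, and the late peak enriches those species in smokers and non-smokers alike. There is no substantial pool of small fragments for the column to remove, so her routine suits the question. It should continue as follows.

1. Dialyse each guanidine extract into 20 mM HEPES, 150 mM NaCl, pH 7.5, and save the customary aliquot.
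2. Run the DEAE gradient as before, following absorbance at 280 nm and the dimethylmethylene blue assay. Workable windows are 250–600 mM NaCl for the early peak and 650–900 mM for the late one, but she should keep the boundaries used for her blots, since pooling affects what is recovered.
3. Store the flow-through and early peak, and deglycosylate the late peak.
4. Digest it overnight at 37 °C with trypsin at 1:10 enzyme to protein, then acquire the spectra.
5. Compare the groups' peptide intensities in 50-residue bins, and give domain values with the whole-protein values. Coverage will be sparse in the glycosaminoglycan-rich regions.

She should go ahead with the remaining specimens and compare G1 in the late peak as planned.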